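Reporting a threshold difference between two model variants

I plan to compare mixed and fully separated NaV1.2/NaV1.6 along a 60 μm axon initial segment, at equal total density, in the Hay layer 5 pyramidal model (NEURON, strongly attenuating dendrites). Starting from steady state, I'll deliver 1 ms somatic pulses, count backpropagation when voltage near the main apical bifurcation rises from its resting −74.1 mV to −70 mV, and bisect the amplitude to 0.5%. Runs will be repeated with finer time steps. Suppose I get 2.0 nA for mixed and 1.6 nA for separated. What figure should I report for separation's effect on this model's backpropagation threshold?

Let's follow the charge from the electrode to the detector. A 2 nA pulse lasting 1 ms delivers 2 pC. Some charges the soma and initial segment, much spreads into basal and oblique dendrites, and some leaks away along the apical trunk. Could the remainder cross our 4.1 mV cutoff without a spike? With roughly 500 pF of total capacitance, even lossless, even sharing gives only about 4 mV. After leak and cable filtering, we'd expect roughly a millivolt at the bifurcation, so a passive crossing is unlikely.

Once the initial segment fires, sodium channels supply far more charge, and a full somatic spike travels up the trunk. Could we lose it on the way, making our threshold depend on the site or cutoff? It would have to shrink below 4.1 mV, whereas even a strongly attenuated spike should leave roughly ten millivolts or more there. Our cutoff therefore sits inside an all-or-none jump, and moving it within that gap returns the same current. A much higher cutoff could miss these attenuated spikes, so the low one suits this model.

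Finally, bisection locates each jump to 0.5%, which leaves at most about 0.8 percentage points of uncertainty in the reduction. The finer time steps cover integration error.

So we report that full separation lowers the backpropagation threshold by 20% relative to mixed channels, from 2.0 to 1.6 nA, for 1 ms somatic pulses in this model, stating the recording site and −70 mV criterion alongside.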